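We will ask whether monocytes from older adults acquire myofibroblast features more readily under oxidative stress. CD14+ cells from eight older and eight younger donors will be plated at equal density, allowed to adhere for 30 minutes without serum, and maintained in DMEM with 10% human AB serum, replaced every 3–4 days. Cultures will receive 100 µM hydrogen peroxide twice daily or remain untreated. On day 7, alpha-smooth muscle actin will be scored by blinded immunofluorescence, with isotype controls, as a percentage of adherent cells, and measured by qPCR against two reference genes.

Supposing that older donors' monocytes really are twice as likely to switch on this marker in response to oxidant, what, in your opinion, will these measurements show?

The design measures the quantity of interest fairly directly. Each donor has an untreated culture, so actin expression caused by a week on plastic can be subtracted, leaving the response to oxidant. Blinded scoring estimates the fraction of cells that switch on the marker, and qPCR checks this independently of antibody staining.

The point worth weighing is whether about fourteen peroxide doses would kill so many monocytes that the result reflects survival. Fresh monocytes are sensitive to oxidants, and some loss is likely, especially early. However, each 100 µM addition is a brief pulse. Cells, serum and any pyruvate in the DMEM consume it, roughly within minutes to an hour, so it does not accumulate between doses. Monocytes also become more resistant as they mature in culture. A week of this treatment in 10% serum should leave enough cells to score.

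Moreover, both readouts are normalised to the cells that remain. Death unrelated to marker status would reduce cell numbers without changing the percentage positive, even if older donors lost more cells. Preferential survival of positive cells could raise the percentages, but would do so in both groups. To erase or reverse a twofold difference, killing would have to be heavy, selective for marker status and substantially different between ages. Nothing here points to that combination, and the nuclear counts collected during scoring will show the extent of any loss.

The measurements should therefore show a larger peroxide response in older donors, with the increase in positive cells over untreated cultures roughly twice that in younger donors. The ratio of raw percentages will be smaller if baseline staining is appreciable. The qPCR should point the same way, though not necessarily by twofold, since it also reflects transcripts per cell. With eight donors per group, expect some overlap between individuals and a fairly wide confidence interval around that difference.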